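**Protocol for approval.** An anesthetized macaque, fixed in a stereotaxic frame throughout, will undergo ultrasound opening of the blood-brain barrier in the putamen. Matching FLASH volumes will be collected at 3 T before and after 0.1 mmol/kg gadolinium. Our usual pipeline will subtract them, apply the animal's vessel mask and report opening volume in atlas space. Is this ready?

**Comments.** Motion would be the common objection, but the frame holds the head still.

The tracer will occupy both blood and tissue, which inflates an outline if nothing distinguishes the two. On a lone post-contrast FLASH, bright vessels can be counted as leakage. That is the reason for using blood-suppressing T1-SPACE in single-scan work, where its mixed record across labs calls for a local check.

Here, subtraction removes the anatomical background and the mask excludes vessels. FLASH is workable under those conditions, so proceed as drafted.

1. Acquire the baseline FLASH.
2. Inject, and repeat it with identical settings.
3. Subtract, mask and outline the remaining enhancement.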